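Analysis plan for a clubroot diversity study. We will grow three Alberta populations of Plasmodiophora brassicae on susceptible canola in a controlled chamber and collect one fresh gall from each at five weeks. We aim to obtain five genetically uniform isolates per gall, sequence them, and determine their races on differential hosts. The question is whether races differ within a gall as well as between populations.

Each isolate will originate from the entire contents of one intact host cell, released enzymatically, rinsed clear of free spores, disrupted with beads and applied to its own pot. Such isolates are usually close to pure even when over 90% of the parent's SNP calls are mixed. Allowing for about one failure in ten and an occasional mixture, we will pick ten cells per gall. Conventional single-spore inoculation can leave most pots uninfected and would probably deliver fewer isolates.

For one gall mixed at two or more markers, we will add ten single-spore pots and ten pots of bulk spores at a cell-equivalent dose. We will report infected pots divided by inoculated pots, and uniform isolates divided by isolates genotyped. Matching purity in the bulk group would suggest that dilution is enough.

Purified spores will be sequenced to about 40×, with filters that preserve mixed calls. The mixed percentage is 100 × mixed calls ÷ called SNPs. Isolates at about 1% or below will proceed to race testing, and the others will be re-isolated.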